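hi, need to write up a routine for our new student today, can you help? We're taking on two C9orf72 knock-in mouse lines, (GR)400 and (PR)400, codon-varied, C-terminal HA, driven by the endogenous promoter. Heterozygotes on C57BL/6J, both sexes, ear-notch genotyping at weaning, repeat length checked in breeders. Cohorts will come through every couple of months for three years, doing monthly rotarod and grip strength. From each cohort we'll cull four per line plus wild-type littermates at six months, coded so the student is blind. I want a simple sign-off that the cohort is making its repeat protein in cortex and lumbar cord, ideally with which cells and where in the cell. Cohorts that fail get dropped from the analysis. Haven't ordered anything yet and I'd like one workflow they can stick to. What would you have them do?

Since a failed check discards a whole cohort, my main concern is a method that misses protein which is really there. These mice have one knock-in allele driven by the endogenous promoter, so I'd expect modest expression, quite possibly without the bright inclusions that make overexpression models easy to score.

HA staining is tempting because one antibody covers both lines and could show cells and compartments. However, the tag occurs only at the end of each long chain, and a faint, diffuse signal could disappear into fixation differences and spinal cord autofluorescence. Repeat antibodies offer more binding sites, but can also stain other arginine-rich proteins in sections. Blinding won't rescue either from poor sensitivity. A western blot is also a shaky gate, because these highly charged proteins can migrate and transfer badly. Genotyping and RNA measurements cannot establish that protein is made.

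A sandwich immunoassay suits the material better. Each chain offers many repeat epitopes for capture and detection, and the result is a number that can be compared across three years. Codon variation doesn't alter those epitopes, and your breeder checks address repeat contraction. The cost is losing localisation, which you don't need for deciding whether a cohort expresses.

I'd have the student snap-freeze cortex and lumbar cord, sonicate them in a fixed detergent buffer, and run equal protein amounts in poly(GR) and poly(PR) sandwich immunoassays, preferably electrochemiluminescent. Each plate should carry standards, coded wild-type littermates, the other line as a specificity control, and aliquots of a banked positive lysate. First, validate both assays in both tissues, checking dilution behaviour and fixing the pass threshold above wild-type background. Second, count a cohort as failed only when a repeat extraction is also negative and the plate controls pass. I'm fairly confident this carries the lowest risk of wrongly dropping cohorts, and I'd leave cell and compartment localisation out of the routine sign-off.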